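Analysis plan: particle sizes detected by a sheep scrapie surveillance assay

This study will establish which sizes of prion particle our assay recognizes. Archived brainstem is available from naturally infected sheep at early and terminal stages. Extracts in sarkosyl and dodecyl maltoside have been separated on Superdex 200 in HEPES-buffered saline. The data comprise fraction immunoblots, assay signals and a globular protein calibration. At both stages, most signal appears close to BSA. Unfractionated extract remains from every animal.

Sizes will come from velocity sedimentation, because large prions can apparently stick to columns until micelles release them near BSA. Micelles can also dominate light scattering. Loads and peaks, density-matched to the gradient top, will run beside monomer and size standards on iodixanol gradients with and without detergent. Stages will be analyzed separately, since large multimers usually dominate late disease while small oligomers can dominate earlier. The evidence comes from rodents and varies between laboratories, so analysts must check each preparation. Sedimentation bounds will override conflicting column estimates, and unchecked fractions will read "size undetermined".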